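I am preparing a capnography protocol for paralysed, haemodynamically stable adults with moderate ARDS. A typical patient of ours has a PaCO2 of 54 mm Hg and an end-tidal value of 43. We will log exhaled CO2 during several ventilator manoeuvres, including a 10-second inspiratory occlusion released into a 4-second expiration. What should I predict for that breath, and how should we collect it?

Predict about 55–56 mm Hg, slightly above arterial.

The tempting calculation takes 43/54 as a constant dilution factor and applies it to alveolar gas that has gained a little CO2. That can leave you 5 mm Hg or more too low, because the dilution does not stay fixed. During the occlusion, gas probably mixes and moves towards venous PCO2 while collapsed units reopen. The extended expiration then lets slow, CO2-rich regions empty. Together, these steps remove essentially the whole average gap.

For collection, confirm that the patient can tolerate the pause, note the ordinary end-tidal value and draw arterial blood. Immediately set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, with oxygen unchanged. Occlude for 10 seconds, read the end of the first exhalation, and restore the settings. Accept only traces with a plateau and no respiratory effort.

Plan for an error standard deviation near 3 mm Hg, so your example could read roughly 49–62. The ARDS evidence is thin and confined to COVID-19, so check the bias in your own pairs and exclude severe disease.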